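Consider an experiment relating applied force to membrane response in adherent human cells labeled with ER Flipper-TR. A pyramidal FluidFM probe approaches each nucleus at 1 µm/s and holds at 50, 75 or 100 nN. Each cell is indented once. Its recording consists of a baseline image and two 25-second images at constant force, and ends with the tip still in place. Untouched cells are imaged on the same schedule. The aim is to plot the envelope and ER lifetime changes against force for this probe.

Before subtracting one image from another, establish which probe movements lie between them. Pulling a pyramid out of a deeply indented nucleus appears to deliver a fresh stress, lifting envelope and ER lifetimes beyond those reached under load. Images taken after that movement cannot be read as simple relaxation. Sharpened cylinders avoid the extra rise, and their more localized loading can uncover cytoskeletal drug effects, so they are preferred for recovery and drug experiments.

In this example, every image precedes retraction, and no cell has been indented before. Withdrawal cannot have contributed to any measurement. Since the question concerns only loading by this probe, ordinary baseline subtraction is correct.

First, draw separate masks for the nuclear envelope, the ER and the contact site. Apply the same rules at all three forces.

Second, fit each region by reconvolution with two exponentials. Hold the short component fixed within an image and take the long component as the readout.

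Third, calculate the response for each cell and region:

Δτ = τ during indentation − τ before contact.

Use the same hold frame for every cell, such as the second, so that time under load is equal across groups.

Fourth, calculate the corresponding difference in untouched cells. This estimates drift from imaging alone, which a response must exceed to be attributed to indentation.

Fifth, inspect the force curves and mark any punctures. Pyramids commonly puncture at about 50–100 nN and may do so without a dip in lifetime, so the images alone will not identify these events.

Finally, plot Δτ against force for each region, showing individual cells with the mean and its confidence interval. A positive value indicates tighter lipid packing, consistent with increased membrane tension under load. The existing recordings are sufficient for this plot, and no change of probe is needed.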